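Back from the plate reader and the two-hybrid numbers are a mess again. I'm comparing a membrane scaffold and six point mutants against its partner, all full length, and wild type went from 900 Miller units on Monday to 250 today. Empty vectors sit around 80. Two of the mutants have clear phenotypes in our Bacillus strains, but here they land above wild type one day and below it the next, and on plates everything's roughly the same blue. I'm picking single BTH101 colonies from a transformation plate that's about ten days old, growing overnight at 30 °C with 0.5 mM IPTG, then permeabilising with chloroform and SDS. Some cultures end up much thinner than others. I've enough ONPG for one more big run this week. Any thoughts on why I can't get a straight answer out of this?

The likeliest problem is variation between cultures, from an old plate and overnight induction of membrane fusions that burden the cells. Single BTH101 colonies vary a lot anyway, and the thin cultures suggest toxicity, which favours cells that express less. You can't rank the mutants from these runs, and the plates won't help because the blue saturates.

I'd set up the last run like this:

1. Cotransform everything afresh on the same day, including empty vectors and the zip positive control. Grow at 30 °C with both antibiotics and no IPTG, and use the colonies within a day or two of their appearing.

2. Start four to six independent cultures per pair, each from a small pool of colonies, without IPTG. Dilute to an OD600 of about 0.05 and induce for a fixed time, around five to six hours at 30 °C, with good aeration.

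3. Pilot this first with just wild type and empty vectors at 0.1 and 0.5 mM IPTG, which costs little ONPG. Choose the condition with even growth and clear separation. Tight replicates would support the culture explanation. If the signal is too low, induce overnight at the lower dose.

4. Rule out assay error by reading one pilot culture in triplicate. Scatter there points to permeabilisation or pipetting. Treat the cells in polypropylene, let the chloroform settle and transfer only the aqueous phase, since chloroform clouds polystyrene plates.

5. Read A420 every minute or two and divide the linear slope by a blanked, in-range OD600. Put wild type on every plate, subtract background and express each mutant relative to it.

Freeze a pellet from each culture so you can check fusion levels by blot without more ONPG.

If the two interesting mutants still match wild type with tight replicates, that may be real. Overexpressed full-length proteins can hide even a substantial binding defect, or the mutations may affect another function. I'd then test them by co-immunoprecipitation or partner localisation in Bacillus at native levels. If they lie in a transmembrane helix and the partner's membrane segment localises by itself, a later two-hybrid with just that segment may expose a hidden defect.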